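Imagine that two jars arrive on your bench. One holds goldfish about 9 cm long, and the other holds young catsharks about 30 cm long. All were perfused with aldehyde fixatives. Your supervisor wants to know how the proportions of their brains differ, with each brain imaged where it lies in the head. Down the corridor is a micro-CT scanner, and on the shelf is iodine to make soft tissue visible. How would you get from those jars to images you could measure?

Remove the two lenses before any iodine touches the head. Get your baseline scan, keep the specimen wet, and open a little slit at the limbus, the border of the cornea. Snip the suspensory ligament and the muscle of accommodation, then lift the lens clear without dragging the eye. The cup stays behind, so the optic nerve and brain lie undisturbed.

Why bother, when the baseline looked fine? Because lenses take up iodine avidly. Once stained, they strip the softer X-rays from the beam, and adjacent brain can appear darker than it should. No air and water calibration undoes that. We have only limited observations and no figure for the bias, so always look for yourselves. If the eyes must stay whole, be wary of values near them.

The braincase can remain shut, because stain arrives through skin, mouth, nostrils and the severed neck. Use 1% iodine with 2% potassium iodide, weight per volume in water, stirred at room temperature. Try four days for the goldfish, in 50 mL renewed daily, and ten for the sharks, in 300 mL renewed every second day. Bigger or armoured heads need separate penetration tests.

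Now refine those times. Whenever you renew the bath, image the head, air and water at unchanged settings. Turn each grey value g into Hounsfield units: HU = 1000 × (g − g_water)/(g_water − g_air). Align with the baseline and look for orbital streaks. Run lines across olfactory bulbs, telencephalon, cerebellum and medulla, missing the ventricles. You are finished when the slowest region has steep edges, stands well above the surrounding cavity, and has passed its peak interquartile range. A sagging centre hints at understaining, although myelin matters too, and anterior regions may overstain while you wait.

Finally, give each region's shrinkage as 100 × (initial width − final width)/initial width. Without buffer, anticipate around 15%. And remember that this endpoint lets you draw boundaries, but does not establish that brightness reflects composition alone.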